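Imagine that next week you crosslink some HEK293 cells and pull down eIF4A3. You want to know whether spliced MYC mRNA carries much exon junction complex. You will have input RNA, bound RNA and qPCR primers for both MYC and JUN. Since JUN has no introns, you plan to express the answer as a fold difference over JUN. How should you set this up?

Add a matched pull-down with an irrelevant antibody, and measure both messages in it. Human intronless RNAs collectively crosslink to eIF4A3 above control levels, and if JUN is enriched twofold, you lose about half your apparent MYC enrichment. Different labs get different answers, and some intronless messages look clean, so test yours. Divide JUN's recovery with anti-eIF4A3 by its control recovery. If that stays near one across replicates, keep JUN. If it is clearly higher, turn first to MYC's own recovery in the control as your background.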